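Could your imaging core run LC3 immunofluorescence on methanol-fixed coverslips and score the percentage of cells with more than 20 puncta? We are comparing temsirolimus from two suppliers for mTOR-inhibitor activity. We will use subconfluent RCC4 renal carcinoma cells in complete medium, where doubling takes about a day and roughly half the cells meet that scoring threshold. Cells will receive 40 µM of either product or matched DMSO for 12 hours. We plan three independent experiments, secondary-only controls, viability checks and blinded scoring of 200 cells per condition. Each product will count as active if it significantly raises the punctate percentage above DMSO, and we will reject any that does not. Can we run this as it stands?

I need to work out what sets the number of LC3 puncta at 12 hours. Inhibiting mTORC1 promotes LC3 lipidation onto autophagosomes, which methanol fixation should preserve. Those vesicles then fuse with lysosomes, where the inner LC3 is digested, while the outer LC3 is released. My count therefore reflects both formation and removal.

Half of these cells already exceed 20 puncta in complete medium. That leaves numerical room for a rise, but suggests substantial basal autophagy or slow clearance. Inhibiting mTORC1 can also increase lysosomal capacity, and 12 hours is long enough to clear existing vesicles and draw down LC3. An active product could therefore leave the percentage unchanged or even lower it. Nothing stated excludes that, and the rule would reject good material.

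Would a rise at least be trustworthy? Temsirolimus inhibits mTORC1 at nanomolar concentrations, so 40 µM is roughly a thousandfold excess. At that dose, membrane or lysosomal stress could accumulate puncta in cells that remain viable. A product with only 1% of its stated potency would also still supply the equivalent of 400 nM and could pass.

Blinding, replication and secondary-only controls make the count reliable, but cannot tell me why it changed. Adding a lysosomal blocker would help separate formation from clearance, although it could push this threshold score towards its ceiling and would still measure mTOR indirectly. The purchasing decision needs a readout closer to the target, and S6 kinase phosphorylation should fall promptly however fast LC3 turns over.

I would not run this as it stands. I would compare both products with matched DMSO across about 0.1 to 100 nM for two hours, immunoblot for phospho-Thr389 and total S6 kinase in three independent experiments, and judge each supplier by dose-dependent loss of phosphorylation.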